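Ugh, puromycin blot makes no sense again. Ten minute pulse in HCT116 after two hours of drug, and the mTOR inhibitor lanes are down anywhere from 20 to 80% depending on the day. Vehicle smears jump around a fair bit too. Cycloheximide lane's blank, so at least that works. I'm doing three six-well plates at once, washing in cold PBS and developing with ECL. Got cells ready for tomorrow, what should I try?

My first suspect is pulse timing across those 18 wells. Two extra minutes on a ten minute pulse is roughly 20% more signal, and plates cool quickly on the bench, which slows translation. That would explain the vehicle lanes jumping around too.

For tomorrow, I'd do this:

- Handle one plate at a time, staggering drug additions by 15 to 20 minutes, with vehicle and drug wells on every plate.
- Give all wells fresh, warm medium about two hours before the drug, and aim for 50 to 70% confluence. Density and spent medium change baseline mTOR activity, making them my second suspect and a likely source of day-to-day variation.
- Spike puromycin into the existing medium from one warm intermediate dilution, at your usual dose or 10 µg/ml final. Add it at 15 second intervals, swirl, and return the plate straight to the incubator.
- Stop in the same order at the same intervals. Put the plate on ice, wash once with cold PBS, aspirate fully and lyse in the well.
- Load equal protein, around 10 µg, and normalise the whole smear to a total protein stain. Use unsaturated digital exposures, or a fluorescent secondary if you have one.

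The third suspect is the blot itself, since ECL smears saturate easily and a blank cycloheximide lane only shows specificity. Include one vehicle lysate at 25, 50 and 100% loading, with a duplicate of the full load. If the dilution isn't linear or the duplicates disagree, fix detection or transfer. If those behave but replicate wells differ, it's the handling. You can run this check on old lysates today.

Blot phospho-4E-BP1 too, as variable suppression would point to the drug stock or dosing. Expect a partial drop, often around half with an active-site inhibitor and less with rapamycin. If it's still noisy, try a 30 minute pulse at about 1 µg/ml to shrink timing errors, or switch to OPP labelling by flow cytometry.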